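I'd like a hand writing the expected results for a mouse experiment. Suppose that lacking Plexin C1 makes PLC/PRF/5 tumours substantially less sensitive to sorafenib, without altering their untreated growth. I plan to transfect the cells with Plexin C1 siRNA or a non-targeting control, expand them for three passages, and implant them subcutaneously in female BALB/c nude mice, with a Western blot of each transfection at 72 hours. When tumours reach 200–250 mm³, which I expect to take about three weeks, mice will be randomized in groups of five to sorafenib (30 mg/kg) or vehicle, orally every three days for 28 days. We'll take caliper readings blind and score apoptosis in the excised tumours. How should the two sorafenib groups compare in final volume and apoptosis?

Let's put two clocks on the board: how long the knockdown lasts, and how long we need it. Synthetic siRNA is a one-off dose that cells cannot replenish. In dividing cells, silencing is usually strongest at two to four days and fades over roughly a week, with protein recovering somewhat later. Against that, we have roughly 9 to 12 days for three passages and 21 days of tumour growth. Sorafenib therefore starts around day 30 and finishes around day 60.

Could enough siRNA survive? At a rough doubling time of 35 to 48 hours, we get five to eight doublings before implantation, diluting it by about 30- to 250-fold. Growing a few million cells into a 200 mm³ tumour adds several more doublings, taking us to roughly a thousandfold or beyond, before counting degradation. For Plexin C1 to stay low anyway, we would need it to remain suppressed for weeks after its mRNA returned, and we have no reason to expect that. Our 72-hour Western could look excellent, but it samples the best moment, about four weeks before the first dose. Puromycin selection wouldn't help, because siRNA carries no resistance gene and isn't replicated.

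So we should expect the two sorafenib groups to have similar final volumes and similar apoptosis, with any benefit over vehicle shared by both. Even if Plexin C1 loss causes resistance exactly as supposed, both sets of tumours will have regained the protein, and we would get a false negative. To test the idea, we need stable lentiviral shRNA or CRISPR knockout, ideally with two independent sequences and a matched control, confirming loss at implantation, in spare tumours at randomization, and at excision. With that design, we would expect larger tumours and less apoptosis in the deficient sorafenib group, provided this intermittent dosing measurably inhibits the control tumours.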